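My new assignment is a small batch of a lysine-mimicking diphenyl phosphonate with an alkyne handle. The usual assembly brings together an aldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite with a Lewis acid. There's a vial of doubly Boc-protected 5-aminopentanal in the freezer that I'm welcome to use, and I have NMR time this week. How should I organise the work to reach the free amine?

That vial is a tempting shortcut, but this aldehyde gives 5% or less in the Birum-Oleksyszyn condensation. With 5-azidopentanal I'd expect about 60–70%.

Since the cause is unknown and double Boc might yet be rescued, I'll spend a few milligrams on a test. I'll stir them with copper(II) triflate in dichloromethane, wash out the catalyst and compare NMR spectra from before and after. Loss of Boc or the aldehyde signal sends me straight to the azide. If both remain, I'll condense the two aldehydes separately under identical small-scale conditions and keep the better route.

I can make 5-azidopentanal from 5-bromopentan-1-ol by azide displacement and Dess-Martin oxidation. The explosion hazard means small batches, a shield and no distillation, with inorganic azide washed out before any dichloromethane, acid or copper.

Condensation takes 16 hours at room temperature. Polymer-supported triphenylphosphine in THF, with water, then frees the amine over 72 hours, and I'll pilot that to confirm the alkyne and esters survive. If my NMR slot falls through, I'll simply use the azide.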